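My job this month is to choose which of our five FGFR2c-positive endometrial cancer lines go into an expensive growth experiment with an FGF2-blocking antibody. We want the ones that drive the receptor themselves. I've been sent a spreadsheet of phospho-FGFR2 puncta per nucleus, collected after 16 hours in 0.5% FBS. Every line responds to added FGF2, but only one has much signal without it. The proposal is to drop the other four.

Before dropping anything, I need to measure basal phosphorylation in 10% FBS, with starved wells alongside and FGF2 staining in both. Starvation can turn down a cell's own FGF2 while sparing its response to added ligand. This spreadsheet could therefore make me discard exactly the lines we want.

The evidence for that comes from a single endometrial line, and findings elsewhere are mixed, with some FGF loops persisting without serum. I'll check each line separately.

1. I'll grow the cells in 10% FBS for about 48 hours, to 60–70% confluence.
2. After washing, I'll give the main arm fresh 10% FBS and the comparison arm 0.5% for 16 hours.
3. For the last 30 minutes, each arm gets vehicle, 10 ng/mL FGF2 plus vehicle, 300 nM infigratinib, or FGF2 plus infigratinib. Heparan sulfate stays at 5 µg/mL throughout.
4. Extra full-serum wells get neutralizing anti-FGF2 or matched IgG overnight, from a species my probes won't recognize. I'll start at 25 µg/mL and titrate, because that dose is borrowed from organoid growth work.
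5. I'll fix for 30 minutes in 4% paraformaldehyde and run proximity ligation with FGFR2 and phospho-FGFR antibodies, including each antibody alone.
6. I'll stain for FGF2 in wells without added ligand from both arms, then compare that with puncta divided by nuclei.

A line makes the shortlist if it has cellular FGF2 and high basal signal that both inhibitor and neutralization reduce. Little response to extra FGF2 won't count against it, since activation may be near maximal. The old negatives stand only where starvation preserves ligand.

Serum might supply activators too, so I'll check that signal survives washing and a final 30 minutes in low serum, then knock down FGF2 to establish its source. Lines that pass go forward, and the antibody experiment can test whether their growth depends on the loop.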